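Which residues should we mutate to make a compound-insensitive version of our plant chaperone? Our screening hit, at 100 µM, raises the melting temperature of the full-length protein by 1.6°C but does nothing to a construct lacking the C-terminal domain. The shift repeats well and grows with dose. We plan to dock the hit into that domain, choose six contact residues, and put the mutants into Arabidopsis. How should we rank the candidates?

Best answer: First find out whether there is a pocket to mutate. A domain with exposed hydrophobic surface can bind many molecules weakly, so even a detergent can give a small, repeatable, dose-dependent shift that vanishes on truncation. Docking will suggest residues either way.

Melt both constructs with vehicle, your hit, a known ligand, and 100 µM CHAPS, keeping buffer and DMSO matched. Subtract the vehicle melting temperature and estimate uncertainty from replicates. If CHAPS reproduces your pattern, the melts cannot establish a site. Detergents can stabilize or destabilize, and findings differ between labs, so check the sign and size on your chaperone.

Next, run surface plasmon resonance with twofold dilutions from about 200 µM, if soluble, including the known ligand as a positive control. Fit R = Rmax × C/(Kd + C). Look for a plateau, with Rmax no greater than the immobilized protein response times the compound-to-protein molecular weight ratio. Check stoichiometry by calorimetry.

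Choose mutations only if binding saturates with plausible stoichiometry. Otherwise, you could spend months growing plants that test nothing.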